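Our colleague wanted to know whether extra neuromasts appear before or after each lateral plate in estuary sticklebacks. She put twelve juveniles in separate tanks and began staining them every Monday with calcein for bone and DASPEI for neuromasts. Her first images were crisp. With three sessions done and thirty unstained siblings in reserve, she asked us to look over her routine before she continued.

The calcein schedule is sound, but the DASPEI should stop. Restaining a stickleback with DASPEI reportedly makes labelling unreliable, however crisp the first images were. Missed neuromasts would seem to arrive late, or would mimic the normal disappearance of each plate's original neuromast.

She should keep the twelve on weekly calcein alone (0.2%, 10 minutes) and set aside their neuromast scores after the first session. The siblings can supply that series, supplemented by hatchlings for missed stages. Each gets calcein, then 0.025% DASPEI for 15 minutes a day or two later, and is rinsed, imaged and retired.

She should order these fish by plate count and tabulate each segment's plate status against whether its neuromasts are absent, only on the midline or off it. This gives a sequence inferred across fish, without establishing cause.

The warning is unquantified and other laboratories' results are mixed. She should check it by comparing a few spare, repeatedly stained fish with stage-matched siblings stained for the first time, throughout her schedule.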